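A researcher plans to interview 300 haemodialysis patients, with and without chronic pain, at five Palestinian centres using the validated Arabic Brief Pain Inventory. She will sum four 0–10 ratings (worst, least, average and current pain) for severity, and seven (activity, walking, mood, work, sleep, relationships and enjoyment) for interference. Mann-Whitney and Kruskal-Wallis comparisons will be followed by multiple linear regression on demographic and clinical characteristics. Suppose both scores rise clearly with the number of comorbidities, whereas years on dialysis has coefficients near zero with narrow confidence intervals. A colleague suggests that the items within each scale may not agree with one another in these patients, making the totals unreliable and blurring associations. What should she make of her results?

Your colleague's mechanism is possible in principle, since items that disagree make a noisy total. But the four severity ratings describe the same pain, the interference items usually move together, and this is a validated translation. Work or walking may behave a little differently in dialysis patients, but one awkward item would hardly undo a seven-item scale. Moreover, random error in an outcome widens confidence intervals without systematically shrinking unstandardised coefficients. Noise severe enough to hide an important duration effect fits poorly with narrow intervals and a clear comorbidity gradient in the same scores.

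Pain-free patients will also produce a cluster of zeros. With 300 patients, regression can still estimate mean differences reasonably, preferably with robust standard errors. Those zeros inflate Cronbach's alpha, so she should also report it among patients with pain.

She can take the results as they stand. Greater comorbidity is associated with more severe and more disruptive pain, while years on dialysis has little or no linear association after adjustment, within the limits of her intervals. These are cross-sectional associations, but there is no good reason to blame unreliable totals for either finding.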